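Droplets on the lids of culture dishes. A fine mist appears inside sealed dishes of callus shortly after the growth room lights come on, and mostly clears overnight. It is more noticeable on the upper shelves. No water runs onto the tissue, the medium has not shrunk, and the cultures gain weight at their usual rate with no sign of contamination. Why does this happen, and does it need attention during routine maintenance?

This is ordinary condensation, and with normal growth, no shrinkage and no dripping, it needs no treatment.

The air inside a sealed dish is almost saturated, so water condenses on any surface slightly cooler than the medium. When the lights come on, the medium and callus warm up, both from absorbed light and from lamps under the shelf, while the thin lid stays closer to room temperature. Water evaporates from the agar and settles on the lid. Overnight the temperatures even out and the medium takes the moisture back. Upper shelves probably show it more because they receive heat from the lights below, or because cool air from a vent passes over the lids.

Carry on with your usual transfer schedule, and don't open dishes to dry or wipe them. If mist gets in the way of scoring or photographs, look before the lights come on, or rest a dish of warm water on the lid for a minute. When comparing treatments, spread them across shelves, since the pattern hints at small temperature differences.

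It would only be worth acting if drops began falling on the callus, water pooled at the seal or the tissue turned glassy. In that case, raising the dishes a centimetre or two on a wire rack usually helps by keeping their bases cooler.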